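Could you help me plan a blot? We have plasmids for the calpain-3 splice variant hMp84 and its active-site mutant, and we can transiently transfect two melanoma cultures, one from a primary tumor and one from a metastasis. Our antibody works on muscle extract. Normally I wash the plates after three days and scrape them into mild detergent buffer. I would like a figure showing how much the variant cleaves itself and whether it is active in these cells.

Fragments on such a blot can come from self-cleavage, from other cellular proteases or from breakdown during extraction. Your mutation removes only the first source. Autolysis dominates for muscle calpain-3, but borrowing that picture here would greatly exaggerate the difference between your lanes.

1. Check the background. Wherever a fragment is called autolytic, see whether it was tested with an inactive mutant of this isoform in this cell type.

2. Write down your prediction. Expect substantial, comparable 84 kDa bands from both constructs. Expect matching fragments too, with a major one near 60 kDa, perhaps somewhat lighter in the mutant.

3. Transfect empty vector, wild type and mutant together in each culture, and harvest at 24, 48 and 72 hours. Collect floating and attached cells separately. By day three, the wild-type protein may remain only in the floating cells that you normally wash away.

4. Lyse a parallel sample directly in denaturing buffer. Bands seen only after mild lysis probably formed during extraction.

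5. Using unsaturated exposures from independent repeats, calculate cleaved fraction = fragment signal / (fragment signal + full-length signal). Fragments that vanish in the mutant depend on the construct's activity. An unchanged fraction points to other proteases, and a partial drop suggests both routes.

6. Measure activity separately, ideally through substrate cleavage, and count the cells. Expect cell loss and detachment with the wild type but little effect from the mutant, however alike their lanes look. Fragments alone prove neither activation nor a failed mutation.

These expectations rest on limited, qualitative overexpression evidence. No other protease has been identified, and the mutant's inactivity is assumed from its design, so let steps 5 and 6 decide what your figure claims.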